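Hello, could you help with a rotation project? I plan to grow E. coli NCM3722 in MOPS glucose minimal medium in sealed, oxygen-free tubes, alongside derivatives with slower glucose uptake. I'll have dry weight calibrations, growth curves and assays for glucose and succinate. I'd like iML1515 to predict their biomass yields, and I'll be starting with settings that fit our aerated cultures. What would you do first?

Start by checking ATP maintenance, because it strongly affects yield. In this background, fitted totals rise to about 70 mmol/gDW/h in fast aerobic growth, yet hover near 20 across anaerobic growth rates. Findings differ among labs, so use your fastest tube as the test. Block oxygen, impose its measured growth and succinate secretion, and solve for minimum glucose uptake. If that reproduces your assay within error, keep your settings for that condition. Otherwise, include the slower derivatives, refit slope and intercept separately to anaerobic uptake, and calculate yields with the new pair.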